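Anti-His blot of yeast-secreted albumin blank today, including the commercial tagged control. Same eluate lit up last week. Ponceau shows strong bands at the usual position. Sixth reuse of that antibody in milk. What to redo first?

Redo the primary incubation with a fresh antibody dilution, on the same membrane. After six uses in milk, exhausted or spoiled antibody is much the likeliest cause. Ponceau shows that transfer worked, and the blank commercial control points to detection rather than loss of your tag.

Wash the membrane in TBST, rewetting it first in methanol if it is PVDF that has dried. There is no need to strip it. Reblock for 30 minutes and add fresh anti-His at the supplier's dilution for an hour at room temperature or overnight at 4 °C. Use the recommended blocker, since some anti-His antibodies perform poorly in milk. Make the secondary fresh too, if you use one.

Assuming HRP detection, you can check the other suspects during that incubation:

- The substrate may have failed. Mix a little ECL with about a microlitre of HRP conjugate stock in the dark, where it should glow blue at once. If it does not, repeat with borrowed ECL, and replace yours if that works.
- The conjugate may be inactive or wrong. No glow with good ECL means you need a new vial. Also check that the secondary matches the primary's species and that its diluent contains no azide, which inhibits HRP. This matters especially if you added azide to preserve a directly conjugated anti-His.
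- The imager may be set incorrectly. Image the glowing tube in chemiluminescence mode to confirm that it records a signal.

If those pass and the reprobe is still blank, suspect the primary stock. Spot about 100 ng of tagged control onto two scraps of nitrocellulose and compare your antibody with a borrowed one before running another gel. Only if the control returns without your albumin should you investigate tag clipping during storage, using an anti-albumin antibody.

In future, keep antibody in milk for only a few days at 4 °C and two or three uses.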